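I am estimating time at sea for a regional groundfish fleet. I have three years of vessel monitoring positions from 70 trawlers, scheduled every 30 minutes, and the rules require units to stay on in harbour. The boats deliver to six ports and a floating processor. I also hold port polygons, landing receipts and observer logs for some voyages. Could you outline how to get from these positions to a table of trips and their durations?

Plan on recovering port calls that the positions never show. Even with mandatory transmission, roughly one trip in eight can lack an in-port record at one end. Polygons then merge trips, sometimes doubling a duration, and flagging the gaps repairs nothing.

1. Remove positions implying more than 14 knots, and tabulate gaps by length and location. If those near ports are negligible, polygons suffice for splitting.

2. Give each port and the processor a zone. Start at 10 nautical miles, shrinking it wherever boats fish or pass through. Mark crossings as provisional boundaries.

3. Search for hidden calls, which matters most. For each gap, calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after it and v is transit speed. Split when the boat vanishes inbound, reappears outbound and has time for a stop. Near exposed ports, also use speed to distinguish stopping from passing. Tune thresholds for each port against known trips.

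4. Match receipts by vessel, dates and fishing area to corroborate calls and identify missing ports. If reaching a listed port requires an impossible speed, use the port nearest the last position.

5. Extend each trip to the dock. For small zones, add distance divided by speed. For large zones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. Skipping this loses around an hour and a half per end with a 10-mile zone, while cutting midway through a gap can count dock time as sea time.

6. Drop trips of about four records or fewer, which are usually repeated boundary crossings.

7. Compare durations with observer logs, allowing about an hour. Plot disagreements, since observers also make mistakes, and inspect long trips containing gaps over four hours.

Your reporting rate cannot reliably time trips under about 200 minutes. The gain over polygons alone is not well measured, so check both against your logs.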